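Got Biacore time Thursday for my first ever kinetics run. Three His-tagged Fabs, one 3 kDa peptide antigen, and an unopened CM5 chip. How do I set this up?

I'd amine couple the Fabs and flow the peptide over them, which gives a stable baseline for a small signal. You'll need EDC, NHS, ethanolamine, acetate buffers, glycine and HBS-EP+.

1. Before Thursday, exchange the Fabs out of any Tris, imidazole or azide, which interfere with coupling. Check the peptide concentration, since errors carry straight into the on-rate and KD.
2. Warm the sealed chip to room temperature, dock it and prime with HBS-EP+ at 25 °C.
3. Scout each Fab at 10 to 20 µg/mL in 10 mM acetate, pH 4.5, 5.0 and 5.5. Choose the highest pH that gives good accumulation.
4. Activate for seven minutes at 10 µL/min, couple 800 to 1,000 RU, and block with ethanolamine for seven minutes. The theoretical peptide Rmax is about 50 to 60 RU, though somewhat less is normal. Put one Fab each in cells 2 to 4, and activate and block cell 1 as the reference.
5. Run three to five buffer startup cycles, then try 10 nM, 100 nM and 1 µM peptide, diluted in running buffer, to find the range.
6. Skip regeneration if the signal returns to baseline. Otherwise, try 30 seconds of 10 mM glycine, pH 2.5, and confirm that a repeat injection binds equally well.
7. Run five threefold dilutions around the estimated KD at 50 µL/min, with two minutes of association and ten of dissociation, longer if little comes off. Include two buffer blanks and one repeated concentration.
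8. Subtract the reference and blanks, fit globally to a 1:1 model, and check the residuals and Rmax.

If regeneration damages the Fabs, use single-cycle kinetics on a fresh surface. If coupling inactivates them, or your instrument has only two flow cells, immobilize an anti-His antibody and capture each in turn. Check the instrument model beforehand and bring a spare chip if you can, because coupling is permanent.

With anti-His capture, peptide binding sometimes appears to release a little of the much heavier Fab, which blanks cannot correct. If curves sag or end below baseline at high concentrations, rule out reference binding, then fit the phases separately: association up to the plateau, and dissociation with a free offset. If the rates change when you omit the top concentration, try biotin capture.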